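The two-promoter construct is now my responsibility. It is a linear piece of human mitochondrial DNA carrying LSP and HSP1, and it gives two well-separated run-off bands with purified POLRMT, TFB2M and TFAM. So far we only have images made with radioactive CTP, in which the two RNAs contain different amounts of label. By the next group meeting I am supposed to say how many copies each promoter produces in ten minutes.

Most people would reach for an end-labeled dinucleotide, then switch to a +2 to +4 trimer on noticing the three identical starting bases. I would lose signal both ways. At LSP the dinucleotide stutters, or takes on the +4 base early and stalls, while the supposedly anchored trimer is a poor starter.

What I need is the unpromising-looking homopolymer, +1 to +3, with a radioactive 5′ phosphate. It extends properly to full length and serves HSP1 too. The case against the alternatives is only qualitative and rests on LSP, so I will run controls. Feeding it the repeat nucleotide alone should leave no ladder, the +4 nucleotide alone should lengthen it by one, and a complete cold NTP mix should give both run-offs.

Next I will saturate with primer and confirm that ten minutes is within the linear range. My TFAM series must cover about 300 nM for LSP and 1 µM for HSP1. I should also check that HSP1 has about 115 bp upstream and at least 95 bp downstream.

For primed copies per template, I will take each band's fraction of its lane, including unused primer, and multiply by the primer-to-template molar ratio.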